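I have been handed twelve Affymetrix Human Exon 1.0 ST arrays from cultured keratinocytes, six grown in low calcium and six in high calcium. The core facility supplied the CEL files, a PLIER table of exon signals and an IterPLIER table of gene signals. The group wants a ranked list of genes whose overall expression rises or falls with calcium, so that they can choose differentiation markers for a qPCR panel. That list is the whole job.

Do I need to summarize these arrays again? This pair of tables causes trouble when one is subtracted from the other to make a splicing index. IterPLIER gene changes tend to be larger than PLIER exon changes, so the subtraction leaves some expression behind. Exons then look skipped in genes that rise and included in genes that fall. For that job I would redo both levels with RMA and check that the index did not track gene fold change.

But this group only wants overall expression. I will never subtract a gene estimate from an exon estimate, so the mismatch has no way into my answer. IterPLIER and RMA perform similarly for finding differentially expressed genes, and the supplied gene table will do.

I will check array quality and normalization, put the signals on the log2 scale if they are not already there, and drop unexpressed genes. Then I will compare high with low calcium using a moderated t-test, control the false discovery rate, and send the ranked list with fold changes.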